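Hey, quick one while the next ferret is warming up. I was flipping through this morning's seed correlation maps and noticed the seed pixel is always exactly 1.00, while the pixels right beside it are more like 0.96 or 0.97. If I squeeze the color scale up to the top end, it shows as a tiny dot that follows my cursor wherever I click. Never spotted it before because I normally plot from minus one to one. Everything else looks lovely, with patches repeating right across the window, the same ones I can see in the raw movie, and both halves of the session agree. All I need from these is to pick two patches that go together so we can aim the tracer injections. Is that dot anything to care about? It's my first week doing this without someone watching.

That dot is completely normal. The seed pixel is being correlated with itself, so it has to be exactly 1.00 wherever you click. Its neighbors share nearly all the same biological signal, but each has its own bit of photon and camera noise, which brings them down to 0.96 or 0.97. Squeezing the color scale just made that small step visible.

Seeing the same patches in the raw movie and in both halves of the session is the evidence that matters, so go back to your usual scale and choose your pair. Put the seed in the middle of one patch, pick a strongly correlated partner, then seed that partner and check that much the same pattern appears. Favor centers clear of large vessels, and mark both on the surface vessel image, since that's what you'll steer by with the pipette. You're fine to carry on with the next ferret.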